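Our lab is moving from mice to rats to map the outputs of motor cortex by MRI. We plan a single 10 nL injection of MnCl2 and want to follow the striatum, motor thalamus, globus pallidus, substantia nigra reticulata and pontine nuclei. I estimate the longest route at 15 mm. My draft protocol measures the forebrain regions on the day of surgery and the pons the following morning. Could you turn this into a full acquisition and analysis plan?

Measure every region at every session. Leaving the pons until morning could miss its strongest signal, because even a remote target can fill within hours and then dim as a small injection runs out. That expectation comes from limited mouse evidence, so a larger brain needs a pilot.

1. Estimate arrival as length divided by speed. Taking about 5 mm/h from optic nerve, 15 mm needs roughly three hours. For scans well beyond that, distance is a poor guide and the balance of supply and clearance takes over.

2. Write provisional predictions from the wiring. The pontine nuclei and motor thalamus receive direct cortical input and may brighten early, then fade. The pallidum and nigra may keep gaining from the heavily loaded striatum. Leave the striatum itself open, since its enhanced volume can keep growing despite direct input.

3. Scan a few rats before injection and at 30 min, 6 h and 24 h. Add sessions around 3 h and 12 h, because two delayed points cannot locate a maximum.

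4. Find each injection's dark core at 30 min. Sites a millimeter apart can label different targets. Then track the site's signal, since a lingering source would undermine the prediction of fading.

5. Align and intensity-normalize the images. Place small bilateral regions, scaling the 0.3 mm width used in mice to rat anatomy. Check nearby fluid and tissue for spillover.

6. Calculate percent enhancement as 100 × (S(t)/S(30 min) − 1), with S the regional mean. This reference discounts early diffusion.

7. Compare 6 h with 24 h in a mixed model with rat as a random effect. Report extent, the fraction of a structure's voxels that are significant, separately, as it can hold steady while intensity falls.

8. Choose the main study's sessions from the pilot curves, without treating late gains as proof of synapse number.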